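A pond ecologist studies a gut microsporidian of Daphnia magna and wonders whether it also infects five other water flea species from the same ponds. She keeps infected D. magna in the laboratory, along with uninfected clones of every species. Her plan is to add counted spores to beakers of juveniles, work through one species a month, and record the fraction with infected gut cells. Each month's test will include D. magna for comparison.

Start with how a count arises. In a simple model, an animal given D spores becomes infected with probability p = 1 − exp(−Dqs), where q describes spore condition and s describes host susceptibility. Counting spores fixes D but reveals little about q.

In a permissive host, Dqs may be so large that a fall in q hardly changes p. In a marginal host, p is roughly Dqs and falls along with q, until no infected animal turns up. Thus one batch kept at −80°C, the obvious way to standardize a long survey, could pass every D. magna control while missing a real host. Negatives must come from spores that have had no chance to deteriorate, which leads to these steps.

1. Keep the infected cultures going, and have juveniles ready on purification day.
2. Purify the spores, filter out animals and eggs, count, and dose that same day. Hold them briefly on ice if necessary, but never freeze them.
3. Divide each preparation equally among the species, with D. magna and spore-free controls. Run about three rounds with new preparations. If species must be staggered, purify again and repeat the controls each time.
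4. Include at least two clones per species and a higher dose, since s and D also matter. Score when infection is normally clear in D. magna, and recheck negatives later.
5. Record spore age, storage history, and infected and total counts. Keep any positives obtained with frozen material, but repeat its negatives fresh. Call hosts infected only by fresh spores weakly susceptible.
6. Report remaining zeros as no infection detected under these conditions. Solving (1 − p)^n = 0.05 for n animals gives a 95% upper bound near 3/n, for that inoculum only.

The evidence for storage loss is slight and comes from nematodes, so her parasite may behave differently. She can find out by testing one preparation fresh and after storage, at identical doses, on the least susceptible clone it infects.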